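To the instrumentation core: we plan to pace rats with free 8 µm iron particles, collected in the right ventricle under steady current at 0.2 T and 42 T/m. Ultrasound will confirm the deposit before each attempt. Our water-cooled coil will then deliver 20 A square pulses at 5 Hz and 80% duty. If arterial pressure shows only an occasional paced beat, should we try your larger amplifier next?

Failed delivery is what most people would suspect, but your ultrasound check covers that. Consider instead how little of the cycle is left for resetting. A device that works by repeated strikes has to withdraw between them, and without time to do so it merely leans on its target.

Your duty setting leaves the iron just 40 ms to loosen from the wall, which is probably too little for a fresh impact. At this timing the particles stay put but capture nearly vanishes. You could easily take that for a weak magnet and spend more animals on higher currents.

Keep your amplifier and invert the timing, so that the field is absent for most of each cycle. Run 20 A for 40 ms, then 0 A for 160 ms, and borrow our current probe to verify the zero. You can make this change in the same rat without reinjecting, and recovery would show that the waveform was at fault. Allow for some washout, with capture lasting roughly 4–20 seconds.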